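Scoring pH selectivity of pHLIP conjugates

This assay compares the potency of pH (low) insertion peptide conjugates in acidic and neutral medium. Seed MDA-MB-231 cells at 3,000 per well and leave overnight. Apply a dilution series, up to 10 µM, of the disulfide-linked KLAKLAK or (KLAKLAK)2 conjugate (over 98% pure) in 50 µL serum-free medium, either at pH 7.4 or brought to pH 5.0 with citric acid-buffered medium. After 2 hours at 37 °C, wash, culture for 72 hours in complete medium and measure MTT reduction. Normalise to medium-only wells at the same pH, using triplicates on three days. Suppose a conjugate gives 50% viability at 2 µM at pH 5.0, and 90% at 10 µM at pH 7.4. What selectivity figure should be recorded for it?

Selectivity is the IC50 at pH 7.4 divided by the IC50 at pH 5.0. The acidic value is 2 µM, and normalising to wells at the same pH accounts for the effect of the medium alone. At pH 7.4, viability is still 90% at the highest dose, so that IC50 is known only to exceed 10 µM and should not be extrapolated.

Breakdown in acid could mimic selective delivery only if it released a substantial amount of peptide that was toxic on its own. Peptide bonds are stable for 2 hours at pH 5.0, and disulfide exchange is slower there than at pH 7.4. Even complete cleavage would give only 2 µM free peptide, which enters mammalian cells poorly and is well below its usual toxic range. Breakdown therefore does not explain the result.

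Record the selectivity as greater than 5-fold, with an IC50 of 2 µM at pH 5.0 and greater than 10 µM at pH 7.4 (90% viability at 10 µM).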